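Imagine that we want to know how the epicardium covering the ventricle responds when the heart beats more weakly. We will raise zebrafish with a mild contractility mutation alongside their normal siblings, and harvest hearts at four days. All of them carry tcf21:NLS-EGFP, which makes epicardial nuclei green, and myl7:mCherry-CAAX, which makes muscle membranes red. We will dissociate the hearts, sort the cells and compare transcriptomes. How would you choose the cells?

I expect many of you would take the green cells and throw out anything that is also red. Yet in larvae with these reporters, some epicardial cells on the ventricle are weakly red. You see it on the sorter and you see it under the microscope. Throw them out and you have lost part of your subject. What is left is probably weighted towards the outflow tract, though we cannot say how heavily.

Does the region matter? It does. Remove tcf21 or wt1a and ventricular epicardium dwindles or vanishes, while the outflow tract seems to keep its covering.

So begin with the step I most want you to remember, which is to look at the heart before you take it apart. Make confocal images at the age you will sort, in mutants and siblings alike. Ask whether epicardial cells carry red, and where. The evidence so far is limited and descriptive, so your own hearts must tell you how many are affected.

Next, set your gates using hearts with no fluorescence and hearts with each colour alone. Select live singlets, take all the green ones, and look at their red channel. Call a cell a cardiomyocyte only if it is red without green, and collect those as well.

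Why collect them? Because we don't know where the faint red comes from. Perhaps epicardial cells express a little of the transgene. Perhaps neighbouring muscle membrane clings to them, in which case muscle RNA could come too. Widening the gate retains the cells, but its relative yield and purity are unsettled. So compare your two fractions for the epicardial genes postnb, wt1a and aldh1a2 and the sarcomeric genes ttn.2 and myh7. That will flag only severe contamination.

Now make the call. With no red in the epicardium and hardly any double-positive singlets, sort strictly. With red in ventricular epicardium, keep the double positives and check those markers.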